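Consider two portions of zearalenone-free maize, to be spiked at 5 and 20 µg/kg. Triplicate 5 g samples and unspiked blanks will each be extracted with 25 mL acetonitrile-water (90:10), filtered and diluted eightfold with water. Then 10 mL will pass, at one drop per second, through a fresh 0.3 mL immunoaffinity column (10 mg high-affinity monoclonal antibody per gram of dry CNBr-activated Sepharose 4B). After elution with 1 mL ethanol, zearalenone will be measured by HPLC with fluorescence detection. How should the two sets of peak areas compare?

The column is small, so its capacity matters, because saturation would compress the difference between the spikes. However, 0.3 mL of gel is roughly 0.09 g of dry Sepharose, carrying about 0.9 mg of antibody. That could theoretically bind 3 to 4 µg of zearalenone. Each 10 mL load represents 0.25 g of maize and contains only 1.25 or 5 ng, leaving a large excess even if most sites are inactive. Dilution brings the acetonitrile to about 11%, which such columns generally tolerate, so fractional recovery should be similar at both levels. The 20 µg/kg samples should give about four times the peak area of the 5 µg/kg samples, with no zearalenone peak in the blanks.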